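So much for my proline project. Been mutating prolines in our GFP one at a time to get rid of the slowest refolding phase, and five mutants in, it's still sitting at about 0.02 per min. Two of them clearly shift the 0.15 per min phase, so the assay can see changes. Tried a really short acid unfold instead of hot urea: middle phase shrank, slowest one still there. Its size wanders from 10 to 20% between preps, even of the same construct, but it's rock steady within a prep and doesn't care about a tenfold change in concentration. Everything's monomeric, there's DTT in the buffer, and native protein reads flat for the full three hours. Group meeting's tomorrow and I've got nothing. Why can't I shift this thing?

My best bet is that your slowest phase is chromophore maturation. A rate of 0.02 per min is a half-time of 35 minutes, about right for GFP oxidation. If each prep contains some misfolded monomer that never finished its chromophore, unfolding gives it a second chance to fold and then mature. That explains the prep-dependent amplitude and the flat native control, where those molecules stay trapped. Survival after a short unfold argues against prolines isomerizing in the unfolded state, and concentration independence argues against aggregation.

Today, measure maturation independently. Repeat the hot urea unfold with 5 mM fresh dithionite to reduce the chromophore, dilute 100-fold into your usual aerated buffer at the same refolding temperature, and fit about three hours of recovery to a single exponential. A rate matching your slowest phase supports maturation. Run each mutant, since maturation rates can differ.

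You can also see whether you gain chromophore. Take equal samples just after starting a normal refold and at three hours, denature both in 0.1 M NaOH, and promptly read absorbance near 447 nm. That counts mature chromophore regardless of folding, so it should rise roughly in line with the slow amplitude. Aim for at least 5 µM in the cuvette and run triplicates, using your 20% prep.

For confirmation, refold without oxygen, using degassed buffer with glucose, glucose oxidase and catalase, well buffered against acidification. The faster phases should survive, while the slowest should wait until you readmit air. Intact mass may also show a species 2 or 20 Da heavier than mature protein that shrinks after refolding.

If the rates match, keep all three exponentials, since dropping the slowest would bias the middle rate downward, but calculate folding fractions from the two faster amplitudes only. To try removing the phase, unfold and refold a batch, let it mature overnight in air, and repurify it before measuring. If the rates differ and there's no gain in chromophore, the next candidate is a slowly escaping folding trap. I'd then test its dependence on residual denaturant before making more mutants.

You do have something for tomorrow: two mutations shift the 0.15 per min phase and a short unfold shrinks it, which are two independent lines of evidence for proline isomerization. Show that first, then the slow amplitude by prep, with maturation as your testable hypothesis.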